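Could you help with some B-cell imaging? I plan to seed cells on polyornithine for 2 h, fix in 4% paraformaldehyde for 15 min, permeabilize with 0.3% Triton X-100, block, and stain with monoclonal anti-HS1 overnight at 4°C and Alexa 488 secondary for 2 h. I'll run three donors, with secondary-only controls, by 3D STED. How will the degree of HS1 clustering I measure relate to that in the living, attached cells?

The main question is whether HS1 can still move once the antibodies arrive. A bivalent primary followed by a polyclonal secondary can pull mobile molecules into patches, which would create clusters that the cell never had. That happens on live cells, and it can persist after brief fixation for lipids and some membrane proteins that remain free to diffuse in the bilayer.

HS1 is a different case. It is an intracellular, lysine-rich protein that associates with the actin network, and 15 minutes in 4% paraformaldehyde should crosslink it to its neighbors before any antibody is added. Molecules that escape fixation will mostly wash out after Triton treatment. There is therefore little mobile HS1 left to gather, even during an overnight incubation.

The antibodies do affect apparent size. The two layers place the dye roughly 10–20 nm from its target, and the STED resolution adds further blur, so the smallest spots will look larger than they are, and a single spot need not contain several HS1 molecules. Your secondary-only controls will show how much nonspecific signal to exclude.

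The clustering you measure should be a fair snapshot of HS1 organization in the attached cells at the moment of fixation. Positions and relative differences in clustering should carry over well, with the smallest diameters read as upper limits. Antibody-driven clustering is no reason to change your protocol.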